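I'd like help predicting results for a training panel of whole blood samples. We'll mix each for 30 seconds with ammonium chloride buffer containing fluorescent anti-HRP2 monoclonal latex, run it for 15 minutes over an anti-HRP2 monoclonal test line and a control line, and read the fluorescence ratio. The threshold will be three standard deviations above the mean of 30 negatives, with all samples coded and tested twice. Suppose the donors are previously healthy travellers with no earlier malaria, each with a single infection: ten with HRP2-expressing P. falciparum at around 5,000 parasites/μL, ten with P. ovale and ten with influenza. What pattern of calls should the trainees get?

Let's start with what an HRP2 sandwich assay was built for: human whole blood containing a soluble, repetitive falciparum antigen. It needs that antigen to be expressed, accessible and within the working range, and a positive indicates current infection only if none lingers from an earlier episode. Our panel fits well. The parasites express HRP2, ammonium chloride helps release it from red cells, and nobody has had malaria before. Even if lysis is incomplete at 30 seconds, we also have HRP2 in the plasma.

Could the antibodies bind something in the other donors? P. ovale does not make HRP2 or its cross-reactive relative HRP3, and neither does influenza virus. We would need something like rheumatoid factor or heterophile antibodies to bridge the two monoclonals. That happens in occasional people, but it would have to be common to change the group pattern, and we have little reason to expect that in previously healthy travellers.

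Could excess antigen saturate both antibodies and hide a positive? That hook effect needs very high HRP2 concentrations. Our 5,000 parasites/μL is roughly 0.1% parasitaemia, comfortably above typical detection limits of roughly 100–200 parasites/μL, but very unlikely to supply enough antigen to push the signal back below threshold.

So we should expect the ten falciparum samples to be positive and the ten ovale and ten influenza samples to be negative, with valid control lines and agreeing duplicates. That makes 20 positive and 40 negative strips. The positive ratios may vary considerably, because HRP2 tracks parasite count only loosely, and an isolated borderline result among the negatives would merit a repeat. The trainees should understand that the ovale negatives are correct calls for this test, even though those donors have malaria.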